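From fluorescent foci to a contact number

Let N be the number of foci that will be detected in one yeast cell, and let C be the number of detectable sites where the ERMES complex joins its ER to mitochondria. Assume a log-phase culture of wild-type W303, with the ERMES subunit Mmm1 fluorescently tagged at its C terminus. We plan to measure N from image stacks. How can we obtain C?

A focus appears wherever enough tagged protein gathers, whether or not a mitochondrion is present. For resolved foci, then, N = C + S, where S counts accumulations that are not contacts.

Setting C = N requires S = 0. Yet about a quarter of W303 cells with C-terminally tagged Mmm1 have foci off mitochondria and without detectable partners. That fraction refers to cells, so C = 0.75N does not follow either.

Detecting strays requires positions. In each condition, image about 100 live cells with a matrix marker that shows small mitochondria, using whole-cell stacks at 0.2–0.3 µm spacing. Projection discards depth, so read individual slices. ERMES lies on the surface, so accept adjacent foci.

If strays are essentially absent, use N. If they occur and Mmm1 is essential, try subtracting them, ideally confirming the remainder with another tagged subunit. This could also subtract dim contacts, so report the fractions of foci removed and cells affected.

The better solution makes S negligible from the outset, as Mdm12 does in log-phase, wild-type W303. Tag Mdm12 C-terminally at its native locus, inspect it against mitochondria in the same way, and use its count for C.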